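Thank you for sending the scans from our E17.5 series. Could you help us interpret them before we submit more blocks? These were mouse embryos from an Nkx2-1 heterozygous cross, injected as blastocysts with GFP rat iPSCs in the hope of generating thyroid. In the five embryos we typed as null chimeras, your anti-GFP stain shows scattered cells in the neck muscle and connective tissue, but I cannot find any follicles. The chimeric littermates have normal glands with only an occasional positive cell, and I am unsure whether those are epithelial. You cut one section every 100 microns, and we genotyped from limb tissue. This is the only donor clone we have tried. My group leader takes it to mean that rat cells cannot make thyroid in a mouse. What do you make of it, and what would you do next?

These slides show no rescue, but cannot show that rat cells are incapable of it. My best bet is that this clone contributes poorly to foregut endoderm, given the nearly negative littermate glands. We could also have missed a tiny thyroid between levels. And embryos rich in rat cells tend not to survive beyond about E14.5, so yours may be the weaker chimeras.

Before sending more blocks, let us serially section what remains, from tongue base to upper chest, and co-stain GFP with Nkx2-1, Pax8 or thyroglobulin. GFP with E-cadherin will show whether the littermate cells are epithelial. Check the lungs too, as they also need Nkx2-1.

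Rat DNA in limbs could make rescued nulls type as heterozygotes, so confirm that your primers are mouse-specific.

If donor epithelium is scarce, screen two or three other rat lines in wild-type hosts, then repeat with the best alongside a mouse ESC control. Whether thyroid needs high rat contribution is uncertain, so score some at E13.5 against tail chimerism by flow.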